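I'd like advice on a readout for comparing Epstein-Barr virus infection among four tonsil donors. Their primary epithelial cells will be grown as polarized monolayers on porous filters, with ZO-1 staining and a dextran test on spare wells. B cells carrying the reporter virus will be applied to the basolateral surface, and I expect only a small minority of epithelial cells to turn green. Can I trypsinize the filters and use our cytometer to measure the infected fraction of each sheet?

A flow percentage comes from pooling every cell released from a filter, so it describes the sheet only if that is where the positives were. This becomes a problem after apical exposure of tonsil cultures to virus-carrying B cells, when the rare positives can lie above an intact monolayer and have to be located in confocal side views.

You are exposing the basolateral surface. With that route in these cultures, imaging places the positives within the sheet, so the cytometer measures what you want.

Confirm the seal as planned, and harvest all four donors' cultures at the same interval after exposure. Dissociate them fully, add a viability dye and stain for CD45 to remove leftover B cells from the analysis. Gate on live, single, CD45-negative cells, setting the reporter threshold with an unexposed filter from the same donor. Collect enough events to count a small population reliably.

Divide the green cells by all cells in that gate, and report the result as the infected fraction of the sheet at harvest. Go ahead with flow cytometry.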